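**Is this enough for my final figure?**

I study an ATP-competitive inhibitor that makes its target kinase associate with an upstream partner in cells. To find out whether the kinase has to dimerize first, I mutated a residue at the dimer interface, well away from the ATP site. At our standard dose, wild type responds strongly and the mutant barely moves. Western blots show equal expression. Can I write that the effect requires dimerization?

**Best answer**

You first need to know whether the mutant still binds your inhibitor. Interface mutations can affect the pocket from a distance, so your standard dose may simply occupy less of the mutant. The penalty can be several-fold for one compound and absent for another.

Purify both kinase domains and titrate your inhibitor against a fluorescent ATP-site tracer. Measure the tracer's Kd on each protein, then calculate Ki = IC50 / (1 + [tracer]/Kd). Keep the protein concentration well below the IC50, or depletion can hide a difference.

Next, measure dimerization and partner association in cells over the same doses, going higher if the mutant binds more weakly. Compare mutant-to-wild-type ratios for Ki and both EC50 values, along with raw amplitudes.

Your claim is supported if binding is preserved and dimers are gone. If binding drops, the result is confounded unless you can show that both proteins are saturated in cells. Try another interface mutant, and if none passes both checks, describe the requirement as unresolved.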